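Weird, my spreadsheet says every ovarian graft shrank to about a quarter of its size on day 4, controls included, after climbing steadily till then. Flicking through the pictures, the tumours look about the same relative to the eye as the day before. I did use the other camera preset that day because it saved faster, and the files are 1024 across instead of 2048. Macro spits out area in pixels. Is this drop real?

No, the drop is almost certainly the camera preset. With half as many pixels in each direction over the same field, each pixel covers four times the area, so the same tumour measures a quarter as many pixels. That matches the size of your drop, the controls falling too, and the tumours looking unchanged against the eye.

To confirm it, measure the eye diameter in pixels in a few of the same fish on days 3 and 4. It should be about half on day 4, with the same amount of fish in the frame. If so, multiply the day 4 areas by four in a new column and you have a good first correction.

For the final numbers, rerun the macro in square micrometres. Photograph a stage micrometer with both presets at the zoom you used, and have the macro set the scale according to image width. Convert any settings given in pixels as well. For the 1024 images, the minimum particle area should be a quarter of its usual value, and blur or background subtraction radii should be halved. Otherwise you may lose small deposits on day 4 alone.

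Check the threshold too, because the faster preset probably uses 2 by 2 binning, which can brighten the image, and it may also change exposure, gain or bit depth. A fixed threshold could then draw a different boundary, so look at the outlines on several grafts. The cleanest check is to photograph one fluorescent sample with both presets and adjust the day 4 threshold until the calibrated areas agree. Don't compare raw intensities across the two presets without a similar correction.

There's no need to repeat the experiment, and comparisons between groups within day 4 still hold as long as all were taken with that preset. Stick to one preset for future time courses, and have the macro write image width and pixel size beside each result so that a switch shows up straight away.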